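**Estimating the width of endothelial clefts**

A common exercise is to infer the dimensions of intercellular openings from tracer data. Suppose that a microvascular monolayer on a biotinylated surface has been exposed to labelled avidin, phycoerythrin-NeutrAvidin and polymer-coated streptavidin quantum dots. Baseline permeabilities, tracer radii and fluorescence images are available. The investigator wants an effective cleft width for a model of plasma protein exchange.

Decide which tracers belong in the fit before fitting anything. A cleft model relates permeability to size only for substances that travel through clefts. Streptavidin dots appear to cross the cell bodies, and their apparent permeability can be around fourfold that of the much smaller avidin. Including them flattens or reverses the size dependence, giving an exaggerated width or no sensible fit.

Superimpose each deposit image on cell boundaries. Lines and three-cell corner spots identify junctional passage, while diffuse signal suggests a transcellular path. If protein deposits are too faint, reveal leak sites with 10 nM platelet-activating factor after baseline recording.

Next, find the width at which the model reproduces the ratio of the two proteins' baseline permeabilities, allowing for their different free diffusion coefficients. With only two tracers, this estimate is rough.

Report the dots separately. Their signal may include particles retained in cytoplasm, which removing the cells will test. Evidence for their route is narrow, so inspect the deposits for every new cell type or coating.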